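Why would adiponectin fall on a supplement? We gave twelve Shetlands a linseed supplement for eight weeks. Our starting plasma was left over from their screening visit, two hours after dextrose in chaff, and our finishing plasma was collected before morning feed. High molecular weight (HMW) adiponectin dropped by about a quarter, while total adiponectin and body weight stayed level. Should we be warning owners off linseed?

These results don't justify a warning, because your starting values were probably inflated. A dextrose meal can add roughly 20–50% to HMW adiponectin in two hours while leaving the total apparently unchanged. Following it with a resting sample could produce your whole decline.

Assay any plasma saved from before the screening meal, and compare that with week eight, provided both draws followed at least three hours without hay or concentrates. If none was saved, report that supplement and sampling effects cannot be distinguished. Next time, draw HMW adiponectin before feeding at every visit.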